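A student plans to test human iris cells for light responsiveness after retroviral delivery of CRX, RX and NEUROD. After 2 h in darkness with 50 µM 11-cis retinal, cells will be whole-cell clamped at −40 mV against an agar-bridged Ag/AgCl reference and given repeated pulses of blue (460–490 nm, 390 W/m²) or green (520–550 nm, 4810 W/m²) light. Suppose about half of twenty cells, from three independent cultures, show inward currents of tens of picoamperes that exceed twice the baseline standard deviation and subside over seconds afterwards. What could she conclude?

The first question is whether such bright light could produce a current without phototransduction. The green beam delivers about 0.5 W/cm², but water barely absorbs it, and even a heavily pigmented cell would warm by roughly hundredths of a degree, or somewhat more within a pigmented sheet. Tens of picoamperes would require far more heating. Illuminated Ag/AgCl can generate a photovoltage, but the agar bridge allows the reference to sit outside the beam. A millivolt arising at the pipette wire would drive only about 1–2 pA through a typical input resistance of 0.5–1 GΩ. Unresponsive cells under the same illumination, if their seals are comparable, would further weaken this explanation.

Polarity matters more for interpretation. Rods and cones close cation channels in light, producing an outward change in current at −40 mV. A slowly subsiding inward current instead resembles melanopsin signalling, which occurs natively in some mammalian irises.

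She could reasonably conclude that about half the sampled cells respond to light under these conditions, probably through a biological mechanism unlike rod or cone transduction. Attributing that response to CRX, RX and NEUROD would require comparison with retinal-loaded, vector-only cells. The unequal intensities also prevent any direct reading of colour preference.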